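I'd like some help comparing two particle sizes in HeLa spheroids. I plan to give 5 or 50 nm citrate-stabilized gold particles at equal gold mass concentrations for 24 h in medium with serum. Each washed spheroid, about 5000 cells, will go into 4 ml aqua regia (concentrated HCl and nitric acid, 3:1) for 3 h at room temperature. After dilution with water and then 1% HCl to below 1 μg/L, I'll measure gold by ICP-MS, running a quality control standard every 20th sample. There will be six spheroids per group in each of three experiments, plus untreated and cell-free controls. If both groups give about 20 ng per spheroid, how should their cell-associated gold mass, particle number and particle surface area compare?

ICP-MS measures total gold, so the comparison depends first on recovering both sizes equally. Incomplete digestion could under-report the larger particles, but 4 ml of fresh aqua regia is an enormous excess for 20 ng of gold and 5000 cells. Three hours should dissolve either size, and the chloride keeps gold in solution during dilution. The digest contains about 5 μg/L, so a tenfold to twentyfold dilution gives 0.25–0.5 μg/L, which is readily measured against acid-matched standards.

Aggregation could also matter, because citrate-stabilized particles can clump in salty medium and settle. Adsorbed serum proteins usually limit this, and the cell-free controls will show whether gold carried through the washes approaches a meaningful fraction of 20 ng. Clustering would reduce accessible surface, but would not change the number of primary particles or their nominal geometric area. Washing may also leave particles on or between cells, which the term cell-associated properly includes.

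For spheres, mass per particle scales with diameter cubed, and area per particle with diameter squared. With a gold density of 19.3 g/cm³, a 5 nm particle weighs about 1.26 × 10⁻¹⁸ g and has an area of 79 nm². A 50 nm particle weighs about 1.26 × 10⁻¹⁵ g and has an area of 7850 nm².

The two groups therefore have the same cell-associated gold mass, roughly 4 pg per cell averaged over the spheroid, but the 5 nm group has about 1000 times as many particles and 10 times the total surface area. Taking the nominal diameters as the core sizes, each spheroid holds about 1.6 × 10¹⁰ particles with 1.2 mm² of surface at 5 nm, against 1.6 × 10⁷ particles with 0.12 mm² at 50 nm.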